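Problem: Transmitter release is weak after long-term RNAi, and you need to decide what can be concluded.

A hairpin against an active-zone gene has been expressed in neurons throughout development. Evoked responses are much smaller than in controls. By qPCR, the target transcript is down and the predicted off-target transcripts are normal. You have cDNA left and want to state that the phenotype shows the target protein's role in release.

Action: First use that cDNA to measure every close partner whose loss could also weaken release. Partners can fall almost as far as if you had targeted them, which sequence-based off-target predictions will miss. In fly motor neurons, Rbp RNAi can roughly halve unc-13 mRNA and also lower cac and Rim.

Compare sorted neurons with controls matched for driver, transgenes and insertion site, ideally expressing a non-targeting hairpin. For each gene, calculate E^(control Ct − knockdown Ct), where E is the amplification factor per cycle. Divide by the geometric mean of the same quantity for stable reference genes. Use enough biological replicates to resolve a 30–50% decrease, and call a partner preserved only when its confidence interval excludes a meaningful loss.

If a partner falls, check its protein by active-zone immunostaining and report a combined perturbation. A non-overlapping hairpin helps distinguish coupling from off-target silencing, while restoring the partner tests its contribution.

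Limits: The evidence covers one neuron class and the mechanism is unknown, so let your own measurements decide.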